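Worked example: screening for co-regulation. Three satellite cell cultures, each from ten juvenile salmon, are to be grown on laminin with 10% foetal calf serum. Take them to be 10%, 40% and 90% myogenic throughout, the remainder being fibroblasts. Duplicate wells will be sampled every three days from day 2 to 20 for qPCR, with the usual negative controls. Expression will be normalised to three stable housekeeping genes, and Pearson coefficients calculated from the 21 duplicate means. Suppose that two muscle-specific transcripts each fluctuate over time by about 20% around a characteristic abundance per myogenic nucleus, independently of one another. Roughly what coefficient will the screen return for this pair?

Each normalised measurement is approximately the myogenic fraction multiplied by the transcript's abundance per myogenic nucleus. Housekeeping genes are expressed by fibroblasts too, so normalisation corrects for RNA input but leaves cell composition in the result. Both transcripts will therefore sit near 0.1, 0.4 and 0.9 in the three cultures, assuming similar housekeeping expression in both cell types.

The risk is that pooling turns this shared ninefold difference into a correlation. Its importance depends on how the variance between cultures compares with the independent variance within them. The fractions have a mean of 0.467 and a mean square of 0.327, giving a variance of 0.109. Because both transcripts scale with the same fraction, this is also their covariance. Taking the 20% fluctuation as a standard deviation, each transcript gains an independent variance of 0.04 × 0.327, or 0.013. The expected coefficient is thus about 0.109/(0.109 + 0.013), or 0.89. Fluctuations would have to approach 60% to bring it down even to 0.5, and ordinary qPCR error will lower it only slightly.

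The screen will return roughly +0.9, apparently highly significant across 21 points, although the transcripts are not co-regulated. A plot coloured by culture would show three clusters along a diagonal, with no consistent trend within them. Correlations should instead be calculated within cultures, or after subtracting each culture's mean from the log expression values. This pair would then give a coefficient near zero, subject to sampling scatter.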